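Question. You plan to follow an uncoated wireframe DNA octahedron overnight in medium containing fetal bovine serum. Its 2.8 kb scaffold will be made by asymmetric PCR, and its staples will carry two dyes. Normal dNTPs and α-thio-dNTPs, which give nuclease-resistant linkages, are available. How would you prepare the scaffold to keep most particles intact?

Model answer. The treatment is adjustable, and inviting to maximise. Yet a step driven hard can start a second process that undoes its benefit. Spinning blood clears platelets that contaminate a plasma lipid measurement, but long, hard spins raise the reading again, possibly by squeezing red cells.

Here, more sulfur could protect the strand while spoiling the particle, so maximum substitution may cost survival.

In smaller wireframes, ten-hour serum survival peaks at 15–20% α-thio-dNTPs, roughly double the unmodified level. Folding is impaired at 35% and poor at 50%, although PCR still works, and extra staples don't visibly help. I would start with 160 µM normal and 40 µM α-thio nucleotide for each base. Since this design and serum differ, I would compare 0, 10, 15, 20 and 35%, choosing by microscopy and survival.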